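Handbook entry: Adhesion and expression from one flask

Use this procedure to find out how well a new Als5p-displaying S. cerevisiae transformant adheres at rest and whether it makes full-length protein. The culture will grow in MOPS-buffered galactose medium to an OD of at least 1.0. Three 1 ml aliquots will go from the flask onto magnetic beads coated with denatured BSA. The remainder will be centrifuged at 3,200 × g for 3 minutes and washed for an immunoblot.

1. Gently pipette the three aliquots and add one bead per ten cells. Pelleting and resuspending Als5p cells before an assay raises their initial adhesion about 1.7-fold. These aliquots never enter the centrifuge, so they give a valid baseline.

2. Shake for 10 minutes at 170 rpm and 24°C. Fixed timing and shaking keep transformants comparable.

3. Collect the beads magnetically and wash once with 500 µl TE buffer to remove free cells.

4. Shake gently in 300 µl of 1 M NaOH for 20 minutes to release bound cells. Remove the beads, which would scatter light, and read the OD600 of 200 µl.

5. Pellet and wash the remaining culture in the ordinary way. This concentrates the cells and removes the medium. They are used only for protein extraction, so their stickiness has no bearing on either result.

6. Run the blot from that pellet, and record it alongside the mean bead reading, entered as that culture's resting adhesion.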